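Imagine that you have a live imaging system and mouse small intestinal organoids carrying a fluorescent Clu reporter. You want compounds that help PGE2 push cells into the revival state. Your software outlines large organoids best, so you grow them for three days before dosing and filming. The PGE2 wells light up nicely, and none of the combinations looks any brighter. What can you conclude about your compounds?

You can conclude only that they did not enhance when added on Day 3. While you waited for good images, the organoids went through a spontaneous burst of YAP activity lasting about 72 hours. A compound that keeps YAP going needs to arrive before that burst ends. And those bright control wells? PGE2 works both early and late, so they cannot tell you whether you missed it.

So build the movie around the biology. Add compound or vehicle on Day 1, refresh with or without PGE2 on Day 2, and score on Day 3. Use controls of identical age, and include 500 µM melatonin as a known enhancer. For every biological replicate, take the fluorescence that the compound adds over PGE2 and subtract what it adds over vehicle. You want a reproducibly positive remainder.

This lesson rests on one compound at a high dose, and a direct YAP activator might work at any time. Check it yourselves by staining for nuclear YAP daily through Day 4 and comparing equally long early and late exposures.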